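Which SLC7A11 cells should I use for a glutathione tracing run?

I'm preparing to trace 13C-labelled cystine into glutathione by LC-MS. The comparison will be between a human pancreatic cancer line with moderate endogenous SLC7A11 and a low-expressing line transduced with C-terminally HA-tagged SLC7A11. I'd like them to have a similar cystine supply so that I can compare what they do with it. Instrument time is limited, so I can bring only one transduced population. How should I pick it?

Most people would run a Western and pick the population whose band looks like the endogenous one. That seems sensible, because SLC7A11 abundance broadly predicts uptake among unmodified lines. But low-expressing human cancer cells given tagged SLC7A11 can need more of it than a naturally moderate line to bring in similar amounts of cystine. You could then see less label in glutathione and blame synthesis, when less label had entered the cells.

Choose on measured uptake before you book the instrument.

1. Establish the target. Grow the parent and the moderate line in 12-well plates, and assay them in medium containing 5 µM cystine and 0.04 µCi of [14C]cystine. Use the same labelling time throughout, then wash, lyse, count and normalise to protein. Expect a moderate line to be roughly two- to fivefold above a low one, and use your own value.

2. Control the assay. Leave the cells unstressed, as hydrogen peroxide pushes uptake up. Include wells with the SLC7A11 inhibitor erastin to show that the signal is specific.

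3. Prepare populations at several expression levels. Make sure one has a stronger band than the moderate line, or the whole set could fall below the target.

4. Assay those populations beside both starting lines. This is the measurement that decides your choice.

5. Check what the Western would have told you. Run all the samples on one unsaturated blot, and divide each uptake per microgram of protein by its loading-normalised SLC7A11 signal. A repeatably lower ratio in transduced cells shows that matching bands would have undersupplied them.

6. Name each population by its uptake relative to the parent.

Similar import doesn't guarantee similar intracellular disulfide levels in two backgrounds, so describe the pair specifically as matched for cystine uptake. Take the population closest to the moderate line's uptake to the mass spectrometer, even if its band looks excessive.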